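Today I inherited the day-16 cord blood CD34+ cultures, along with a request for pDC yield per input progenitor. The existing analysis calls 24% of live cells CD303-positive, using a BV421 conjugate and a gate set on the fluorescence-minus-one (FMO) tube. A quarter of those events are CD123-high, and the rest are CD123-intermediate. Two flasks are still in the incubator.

The answer could be 6%, which would make the existing figure fourfold too high. CD123-intermediate cells in these cultures can capture antibody without expressing CD303, probably via CD64. An FMO contains no CD303 antibody to capture, and an ordinary Fc block may leave the binding intact.

I need to restain with purified human IgG and TruStain FcX together, alongside each alone, our routine block, and no block. Each blocker goes in at 2.5 µL in a final 50 µL for 15 minutes at room temperature, followed directly by antibodies. Our IgG stock will need titrating.

After gating live, lineage-negative, CD11c-negative events, I will read CD303 brightness and positivity separately at each CD123 level. I expect the combination to nearly erase the intermediate signal and preserve the high cells' staining, though that expectation rests on few donors. If so, I will record the intermediate cells as CD303-negative. Otherwise, I will sort them and measure CLEC4C mRNA.

Yield is then the CD123-high CD303-positive fraction of live cells, multiplied by the live harvest and divided by progenitors seeded.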